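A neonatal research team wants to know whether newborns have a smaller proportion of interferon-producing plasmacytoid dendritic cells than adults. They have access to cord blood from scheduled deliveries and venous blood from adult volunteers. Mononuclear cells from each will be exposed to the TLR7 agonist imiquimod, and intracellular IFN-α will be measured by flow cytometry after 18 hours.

Letting the response develop for 8 hours before adding brefeldin A loses everything secreted meanwhile. A cell already producing at rate r, blocked at time b and stopping at time T before harvest, retains roughly r × (T − b), or nothing if it stops first. Equally strong responders can therefore stain very differently, and b must precede the earlier group's shutdown.

Two hours is a starting point borrowed from monkey cells and needs checking here. Using immediately processed blood, measure unblocked IFN-α mRNA at 2, 4, 8 and 18 hours, compare blocks at 2, 4 and 8 hours, and keep the time that catches the shortest burst.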